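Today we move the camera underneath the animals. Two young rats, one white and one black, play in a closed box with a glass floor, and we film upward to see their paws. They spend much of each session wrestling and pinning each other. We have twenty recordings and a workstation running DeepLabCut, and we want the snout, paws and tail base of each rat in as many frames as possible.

The usual choice is a multi-animal project, but it must assemble detected points into individuals, and during wrestling it drops points and swaps identities. More labeling barely helps.

Because these rats look different and stay in view, create a single-animal project with `multianimal=False`. Define every landmark once per rat, as in `white_snout` and `black_snout`, and label both rats throughout, including many tangles. The network now predicts every named point, which can recover more correct ones during contact. Evidence beyond mice is thin, so check what fraction of held-out, hand-labeled points it recovers.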